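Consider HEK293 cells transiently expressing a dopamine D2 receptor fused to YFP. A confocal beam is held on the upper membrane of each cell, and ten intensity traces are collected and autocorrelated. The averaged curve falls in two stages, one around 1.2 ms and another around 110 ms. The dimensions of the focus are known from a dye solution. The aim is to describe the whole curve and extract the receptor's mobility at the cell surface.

The model follows from where the photons originate.

A membrane about 10 nm thick sits in a focus about 2 µm long. The focus therefore also collects light from receptor on intracellular membranes, even if no YFP is cleaved off. Assigning the early decay to blinking would count those molecules as surface receptors and exaggerate the dark fraction.

Each axis along which molecules can escape contributes an inverse square root. Surface receptors have two axes, giving

M(τ) = 1/(1 + τ/τslow).

Internal receptors have a third, longer by the calibrated axial-to-lateral ratio s, giving

C(τ) = 1/[(1 + τ/τfast)·√(1 + τ/(s²·τfast))].

Independent populations add, while shared photophysics multiplies both:

G(τ) = (1/N)·[1 − T + T·exp(−τ/τT)]·[(1 − f)·M + f·C] + G∞.

N is apparent particle number, T the dark fraction, f the fast amplitude share, and G∞ the offset. Start τT at 5–10 µs and keep it well below τfast.

Finally, each diffusion time equals w₀²/(4D), where w₀ is the lateral focal radius. This yields surface mobility from τslow and also supplies a test. Doubling the pinhole diameter enlarges the observed volume, so both diffusion times should lengthen. If the early decay stays put, treat it as photophysics.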